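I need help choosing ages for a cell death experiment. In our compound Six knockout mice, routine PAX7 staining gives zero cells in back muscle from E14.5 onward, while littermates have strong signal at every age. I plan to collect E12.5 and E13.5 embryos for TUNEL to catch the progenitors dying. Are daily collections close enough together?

Confirm when the cells disappear before scheduling collections. Six loss may weaken PAX7 expression, hiding living progenitors while littermates stain normally. Your window could be days too early.

Restain mutant back muscle from E14.5 onward, adding 10 minutes in −20°C acetone and 10 minutes of air-drying before the block. This treatment is not widely validated, so try it with and without citrate against your routine stain and no-primary controls. Recount both genotypes using the best condition for mutant nuclei, then schedule TUNEL across the interval when those counts fall.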